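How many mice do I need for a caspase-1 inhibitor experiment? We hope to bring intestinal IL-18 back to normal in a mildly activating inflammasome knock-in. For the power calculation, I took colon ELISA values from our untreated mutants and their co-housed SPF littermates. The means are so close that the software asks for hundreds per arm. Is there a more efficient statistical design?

Your pilot mice all have gut microbiota, which induce enough IL-18 to obscure a weak mutation even among littermates. Establish the excess you hope to treat before powering for it. Rederive the line germ-free, then measure both genotypes alongside SPF groups, confirming cleaved IL-18 by blot. Wild-type levels should collapse without microbes, while mutant levels may hold up. If the gap widens, size a germ-free drug experiment from that gap and its variance. The evidence for this is sparse and your allele might need microbes, so check all four groups before dosing.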